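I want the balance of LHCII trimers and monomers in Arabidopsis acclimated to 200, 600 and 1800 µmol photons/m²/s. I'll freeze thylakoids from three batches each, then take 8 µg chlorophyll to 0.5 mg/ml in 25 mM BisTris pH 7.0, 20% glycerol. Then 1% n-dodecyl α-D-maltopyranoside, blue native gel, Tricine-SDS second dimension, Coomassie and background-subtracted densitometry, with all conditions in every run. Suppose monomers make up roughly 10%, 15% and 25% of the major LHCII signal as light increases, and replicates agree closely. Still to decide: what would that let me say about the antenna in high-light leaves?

An LHCII trimer in this experiment passes from a lit leaf through isolation, freezing and thawing into a detergent micelle and then a gel. During the early waits, phosphorylation and energy-dependent quenching can change, but these mainly alter its partners and conformation. They are not expected to convert much of the pool between trimers and monomers, so a difference built up during acclimation should survive cold, dim preparation.

Solubilization is the more serious moment, since the trimer loses surrounding lipid and could come apart. Some monomers may arise this way. However, α-dodecyl maltoside at a detergent-to-chlorophyll mass ratio of 20:1 is mild, and trimers are much sturdier than their attachments to photosystem II. Releasing a trimer from a supercomplex does not change the monomer fraction, provided trimers in all bands are counted. To create the trend, detergent would have to split roughly an extra sixth of the trimers in the high-light sample. Equal chlorophyll does not mean equal membrane, but high-light thylakoids generally carry more lipid and protein per chlorophyll, which would make the treatment slightly gentler. Intrinsically more fragile trimers remain possible, although that would itself be an acclimation difference.

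The naturally monomeric CP29, CP26 and CP24 could also inflate the monomer band as major LHCII declines. The second dimension addresses this by allowing the major LHCII spots to be quantified separately, and modest overlap is unlikely to explain a 2.5-fold rise.

The result would support the conclusion that high-light acclimation shifts major LHCII towards monomers, with about a quarter recovered in that form against a tenth in low light, while trimers still predominate. The percentages should be reported as those obtained after mild solubilization, since the trend is firmer than the absolute values in the leaf. They do not by themselves establish antenna size per reaction centre, or whether the monomers are quenched or disconnected.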